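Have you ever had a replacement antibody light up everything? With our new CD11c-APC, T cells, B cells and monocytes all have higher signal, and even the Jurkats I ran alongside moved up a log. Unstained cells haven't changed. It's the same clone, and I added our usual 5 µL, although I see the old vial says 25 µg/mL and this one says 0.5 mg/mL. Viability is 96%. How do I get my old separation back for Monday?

You're almost certainly using too much antibody. The new vial is 20 times more concentrated, so your 5 µL now delivers 2.5 µg instead of 0.125 µg. That much excess binds nonspecifically, which explains why even Jurkats, which should be CD11c negative, moved while unstained cells didn't.

Dilute it 1:20, for example 5 µL into 95 µL of staining buffer, and use 5 µL of that in your usual staining volume. Make the dilution on the day and keep it cold and dark. That alone should restore your separation.

If you have a couple of hours before Monday, titrate on PBMCs at 0.5, 0.25, 0.125, 0.06 and 0.03 µg per test, with your usual cell number and Fc block. Pick the dose that best separates monocytes from T cells, and include the old vial if any remains. Leave the detector voltage alone, since lowering it moves positives and negatives down together.

If the background stays high at the matched dose, spin the stock at about 10,000 g for five minutes to pellet aggregates, pipette from the top and add an extra wash. If Jurkats still stain, borrow a working vial for Monday and ask the supplier to replace the lot. Once it's settled, write the dilution on the box and record the dose in micrograms in the protocol, so the next vial doesn't catch anyone out.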